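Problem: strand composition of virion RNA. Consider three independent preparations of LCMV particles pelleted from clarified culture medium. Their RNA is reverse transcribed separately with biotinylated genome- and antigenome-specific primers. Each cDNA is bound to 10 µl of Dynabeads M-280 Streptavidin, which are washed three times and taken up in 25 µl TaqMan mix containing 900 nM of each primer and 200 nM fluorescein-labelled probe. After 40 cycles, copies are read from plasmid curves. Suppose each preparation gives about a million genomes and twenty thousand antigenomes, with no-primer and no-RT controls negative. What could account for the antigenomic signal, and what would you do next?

Viral RNA can be reverse transcribed without added primer, because hairpins and small RNA fragments can prime it. PCR cannot tell which strand such cDNA came from, so abundant genomes can masquerade as antigenomes. Biotinylated primers address this by allowing deliberately primed cDNA to be captured and the rest washed away. The negative no-primer control shows that this background is not reaching the PCR, and the negative no-RT control excludes contaminating DNA.

The beads remain in the reaction, so could they distort the comparison with plasmid standards by dimming the fluorescence? Even halving the signal would delay threshold crossing by only about one cycle, whereas the fiftyfold strand difference corresponds to between five and six. Both strand assays also contain the same amount of beads, so the effect would largely cancel in the ratio, and dimming cannot create an amplification curve.

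The signal is therefore best read as real antigenomic RNA, present at roughly 2% of the genome level. Arenavirus antigenomes are coated with nucleoprotein just as genomes are, making occasional packaging into budding particles a likely explanation.

The next step is to establish where that RNA resides, since pelleting also collects vesicles and released nucleocapsids. Band the particles on a density gradient or capture them with an antibody to the viral glycoprotein, then measure both strands again. Antigenomes that follow the genomes and glycoprotein at about 1:50 would support low-frequency packaging into virions.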